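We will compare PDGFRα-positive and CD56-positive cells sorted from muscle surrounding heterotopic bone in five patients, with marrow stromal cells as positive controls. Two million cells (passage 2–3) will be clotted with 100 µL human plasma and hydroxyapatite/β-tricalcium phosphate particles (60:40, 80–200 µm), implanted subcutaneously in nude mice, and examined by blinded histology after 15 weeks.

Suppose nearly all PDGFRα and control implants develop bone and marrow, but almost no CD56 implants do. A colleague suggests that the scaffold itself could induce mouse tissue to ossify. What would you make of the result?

Your colleague's mechanism is real, since some calcium phosphate ceramics induce ectopic bone, particularly in the muscle of larger animals. They generally do so poorly under mouse skin. More importantly, a mouse cell entering a CD56 implant meets the same particles, plasma and wound for the same 15 weeks as one entering a PDGFRα implant. For the scaffold alone to explain your result, it would have to ossify nearly every time, with CD56 cells almost always suppressing it. That is far less likely than a scaffold that needs competent cells.

I would also consider what the human cells go through. They are digested out of muscle, sorted, expanded on plastic, detached and packed into a clot, where they spend days short of oxygen until vessels arrive. Myogenic cells have no fibres to join there and may survive less well than stromal cells, which attach readily to mineral. That could contribute to the CD56 failures, but would leave those implants resembling empty scaffolds, which again argues against induction by the material. Meanwhile, the PDGFRα cells have had weeks of culture followed by a favourable mineral surface, so the assay reports what they can do, rather than directly recording what they did in the patient.

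I would read the result as good evidence that the PDGFRα fraction contains cells able to establish bone and a marrow-supporting environment, as marrow stromal cells do, while the CD56 fraction has little such capacity under these conditions. The scaffold alone is not a persuasive explanation. The bone-forming cells are probably largely human and the blood-forming cells mouse. If you want to state their origin explicitly, human-specific lamin A/C staining or Alu hybridisation of the osteocytes would establish it, but the difference between the fractions stands as it is.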